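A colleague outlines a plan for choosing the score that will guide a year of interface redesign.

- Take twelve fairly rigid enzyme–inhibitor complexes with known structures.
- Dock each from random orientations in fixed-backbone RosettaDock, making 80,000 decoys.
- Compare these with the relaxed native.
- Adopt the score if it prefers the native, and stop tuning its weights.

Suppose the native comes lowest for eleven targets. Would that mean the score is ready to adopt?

It would mean only that the native beats whatever this search finds. The native is handed its funnel, while its rivals must be discovered, and random starts can leave deeper non-native funnels almost unsampled. You could freeze faulty weights and carry them into every design.

Challenge the eleven passes first. Run the whole ReplicaDock replica-exchange protocol, which costs about as much as a large random-start search and often exposes such funnels. On a tight budget, take the top 36,000 of 54,000 ZDOCK poses, accepting slightly fewer distinct funnels. Refine the competitors exactly as you refine 1,000 copies of the unbound monomers superimposed on the known complex, then overlay interface energy against interface RMSD.

Fail a target if a populated, clearly deeper non-native funnel persists with bound backbones and equal refinement effort. The twelfth target can go directly to those checks if its decoys clearly win. Since either search can miss basins, pass a target only provisionally, when the native stays lowest with unbound backbones and independent runs with matching settings populate the same regions. Mark the rest inconclusive, and choose the score from these verdicts.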